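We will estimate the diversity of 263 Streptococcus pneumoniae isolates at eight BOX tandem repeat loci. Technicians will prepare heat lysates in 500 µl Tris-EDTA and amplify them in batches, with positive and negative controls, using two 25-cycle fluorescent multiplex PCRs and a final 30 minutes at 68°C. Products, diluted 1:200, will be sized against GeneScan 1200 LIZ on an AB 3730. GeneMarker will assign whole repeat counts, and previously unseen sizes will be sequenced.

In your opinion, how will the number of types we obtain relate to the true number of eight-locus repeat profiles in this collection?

Let's start with what must go wrong to create a false type. The BOX repeat unit is about 45 base pairs, so rounding to the wrong count takes an error of roughly 22 bases. Run-to-run sizing usually varies by around a base, perhaps a few for long fragments, and every capillary contains its own standard. Lysate and technician differences mainly change peak height. Repeats this long stutter little, and the final extension pushes the one-base adenine addition towards completion.

Our products do differ from the ladder in dye and sequence, so their mobility offsets won't cancel exactly. But those offsets are reproducible for each allele and normally well below half a repeat. A consistent offset would generally relabel an allele without splitting it, and sequencing unfamiliar sizes catches oddities such as flanking insertions.

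Could we merge types instead? Equal-length alleles can differ in sequence, but our target is repeat profiles, so that costs us nothing. An occasional locus may fail to amplify, which we would see as a missing peak and retest.

We should therefore obtain essentially the true number of eight-locus profiles in these 263 isolates, with at most a few discrepancies from unresolved loci and no substantial bias either way.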